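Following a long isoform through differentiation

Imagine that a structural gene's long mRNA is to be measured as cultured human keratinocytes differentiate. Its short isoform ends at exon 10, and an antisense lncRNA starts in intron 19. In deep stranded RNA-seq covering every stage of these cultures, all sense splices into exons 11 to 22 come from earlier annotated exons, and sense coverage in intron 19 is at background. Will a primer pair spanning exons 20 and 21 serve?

Yes, it will. Distal primers lose specificity when another sense RNA shares their exons, as happens in mouse heart, where one starts beside Trdn's internal antisense promoter. Its signature is a new first exon that splices into the host's later exons without receiving any upstream splice. Finding one would call for a protein check and a trial of primers bridging the promoter.

These cultures already have deep, strand-resolved data, and no such exon is present. The antisense promoter alone is no reason to redesign. Measure the time course with the exon 20–21 pair and routine controls.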